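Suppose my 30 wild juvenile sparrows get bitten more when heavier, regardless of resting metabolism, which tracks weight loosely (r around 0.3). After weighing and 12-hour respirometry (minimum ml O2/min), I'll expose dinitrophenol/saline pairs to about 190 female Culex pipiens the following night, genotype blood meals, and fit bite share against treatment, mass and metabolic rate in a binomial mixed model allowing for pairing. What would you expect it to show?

The first question is whether the model can separate mass from metabolism. A correlation of 0.3 means that they share about 9% of their variance, which inflates standard errors by only about 5%. Metabolic rate might show a weak positive association when fitted alone, but that should disappear once mass is included. Oxygen consumption is expressed per bird, so there is no artificial relationship from dividing by weight.

Dinitrophenol could also make metabolism during exposure differ from the previous night's measurement, or wear off partway through the trial. This limits what a null treatment effect says about metabolic cues. However, under the stated assumption that biting follows mass independently of metabolism, it would obscure the mass effect only if the drug substantially changed something else, such as defensive behaviour. Nothing given suggests that, and the treatment term would absorb a consistent shift.

Precision depends mainly on the 15 pairs and their weight differences. Bite shares within a pair sum to one, so each pair supplies one comparison. A suitable form is the number of bites on the treated bird out of all assigned bites, fitted against within-pair differences in mass and metabolic rate, with a pair-level random effect. The intercept then represents treatment.

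The expected result is a positive mass coefficient, with the heavier bird taking a larger share as the weight gap widens. The adjusted metabolic coefficient should be near zero, and there should be no clear dinitrophenol effect. Closely matched weights would widen the interval around the mass effect without changing its expected direction.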